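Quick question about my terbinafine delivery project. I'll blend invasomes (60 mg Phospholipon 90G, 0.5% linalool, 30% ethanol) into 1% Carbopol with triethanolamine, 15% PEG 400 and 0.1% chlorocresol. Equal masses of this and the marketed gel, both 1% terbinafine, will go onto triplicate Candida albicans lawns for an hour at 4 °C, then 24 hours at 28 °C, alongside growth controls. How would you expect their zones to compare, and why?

Linalool, ethanol and chlorocresol are all antifungal at sufficient concentration, so I first wonder whether they could set the zone edge. Roughly, though, each starts at no more than several times its inhibitory concentration. Diffusion into the agar quickly dilutes them, and ethanol and linalool also evaporate. Terbinafine starts at 10 mg/mL, roughly a thousand times what inhibits a reasonably susceptible C. albicans strain. Even with incomplete release, it should act much farther out. I'd expect the vehicle to manage at most a narrow rim well inside the drug's zone.

That leaves the comparison mainly down to how much dissolved terbinafine leaves each gel. It is very lipophilic and poorly water-soluble, and your phospholipid, ethanol and PEG 400 should help keep it dispersed and available to diffuse, with the cold hour providing a head start before growth.

So I'd expect clear zones from both, probably modestly larger with the invasome gel, reflecting better solubilisation and release into agar. The size of the gap will depend on the marketed gel's own solvents.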